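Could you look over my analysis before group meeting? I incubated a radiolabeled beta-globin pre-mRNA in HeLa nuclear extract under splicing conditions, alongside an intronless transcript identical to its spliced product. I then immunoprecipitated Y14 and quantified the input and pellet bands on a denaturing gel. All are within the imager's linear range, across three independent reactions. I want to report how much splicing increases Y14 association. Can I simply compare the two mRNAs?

Data like yours arise when splicing in the extract loads exon junction complexes onto one of two otherwise identical RNAs. Intronless references cause trouble when cellular transcripts are assumed to be unbound background, since eIF4A3 and Casc3 can bind them weakly. That varies between labs and needs checking against a control IP in such experiments. You are measuring the increase caused by splicing in vitro, so any splicing-independent binding belongs in your baseline. Go ahead. Calculate pellet over input for each mRNA, divide spliced by intronless, and summarize the log ratios across reactions.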